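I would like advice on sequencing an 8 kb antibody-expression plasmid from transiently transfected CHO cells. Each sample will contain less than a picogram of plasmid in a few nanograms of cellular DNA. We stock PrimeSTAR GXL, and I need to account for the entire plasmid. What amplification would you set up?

Whole-plasmid reads come from a PCR product that runs around the circle, and the usual outward primers overwrite their sites and skip any gap. With your enzyme and plasmid size, inward primers spanning about 130 bp give both a short fragment and the complete circle plus that overlap, with no gap. Your template amount is sufficient.

Compare both orientations on a dilution series. Confirm important calls under the primers independently, because variant recovery there isn't established. If the inward pair gives the 8 kb band, gel-purify it and sequence it.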